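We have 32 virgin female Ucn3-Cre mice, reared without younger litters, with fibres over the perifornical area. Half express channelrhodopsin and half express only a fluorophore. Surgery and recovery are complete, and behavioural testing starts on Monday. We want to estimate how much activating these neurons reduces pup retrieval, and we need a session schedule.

Most people would first record a baseline, then subtract performance under light. That assumes the baseline leaves the mouse unchanged.

Write performance as starting tendency plus learning minus suppression. Every pup encounter adds learning, and learning can also shrink the suppression term: one unstimulated first encounter can establish parenting that stimulation no longer overrides. The subtraction then approaches zero even in a susceptible female.

So the first encounter must be stimulated. Habituate to the tether without pups, then run ON, OFF, ON, a day apart, with five-minute tests timed from first snout contact. Stop if a pup is bitten.

Learning still accumulates, so give fluorophore controls the same order and light. The quantity to test is then the group-by-session interaction. Expect controls to improve while stimulated females worsen in the second ON session. The first session may show little.

This schedule cannot separate acute from cumulative effects. Evidence for the order effect also rests on few animals, so pilot both orders if you have spares.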